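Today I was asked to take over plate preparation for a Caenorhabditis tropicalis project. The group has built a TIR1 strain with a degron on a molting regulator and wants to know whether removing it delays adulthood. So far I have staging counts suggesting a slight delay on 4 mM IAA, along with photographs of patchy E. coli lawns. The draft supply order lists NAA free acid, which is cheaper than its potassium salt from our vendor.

I need the groups to be equally fed, because scarce food can also delay adulthood. Buying the free acid probably won't achieve that. Although it supplies the same active ion as K-NAA, I would be dissolving it in ethanol, and at 4 mM both it and IAA tend to support less lawn than aqueous K-NAA. I'll change the order to the salt.

The size and cause of that difference aren't established, so I'll spread one culture equally over plain, ethanol-only, IAA, K-NAA and K-NAA-plus-ethanol plates. Matching ethanol means multiplying its stock percentage by the auxin dilution. Our 400 mM IAA in absolute ethanol gives 1% at 4 mM and 0.25% at 1 mM. I'll begin with the lower dose and confirm protein loss over two hours. If food still varies, I'll add equal rations of concentrated cells.

A thicker lawn won't tell me which auxin exposes the molting phenotype. Neither wins consistently in C. elegans, and I can't assume one will here. I'll stage tagged and untagged larvae on both, alongside their solvent controls, before believing this small delay.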